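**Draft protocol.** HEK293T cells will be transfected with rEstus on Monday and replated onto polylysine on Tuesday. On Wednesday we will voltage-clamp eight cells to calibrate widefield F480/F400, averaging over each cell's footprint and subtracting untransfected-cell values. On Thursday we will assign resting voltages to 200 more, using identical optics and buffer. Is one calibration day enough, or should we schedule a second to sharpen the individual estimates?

**Comments.** The schedule depends on an earlier choice, which is to convert a pooled signal straight into one quantity. When a second source contributes a changing share, no single conversion fits every sample. In dilute benzene-degrading cultures, for instance, nitrite is a poor gauge of benzene use because it also forms beforehand, probably as microbes consume vitamins.

Your footprints include sensor inside the cell, which does not follow surface voltage. Probably because its compartments are acidic, it can be inconspicuous at 480 nm and strong at 400 nm. This lowers the ratio, mimicking depolarization. Calibration absorbs only the average contribution, so cells carrying more will still read too positive however many days you spend patching.

Sensor-free cells cannot supply the missing correction. Restrict both channels to the plasma membrane before deciding the schedule:

1. Discard the first second of illumination, then trace each rim narrowly at 480 nm.
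2. Exclude stretches that meet internal spots at 400 nm.
3. Calculate background-subtracted ratios from identical pixels in both channels, on both days.
4. Overlay Wednesday's eight curves, which should nearly coincide. If they don't, recheck the bands before adding another day.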